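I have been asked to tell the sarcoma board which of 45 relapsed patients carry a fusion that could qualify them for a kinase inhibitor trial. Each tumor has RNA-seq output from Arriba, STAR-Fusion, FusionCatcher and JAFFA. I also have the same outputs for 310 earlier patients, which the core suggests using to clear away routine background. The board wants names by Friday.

A fusion I wrongly discard means a missed referral, so the background table comes first. If any call counts as an occurrence, one prolific program can make a real kinase fusion look commonplace, and I would delete it even where all four found it.

I'll harmonize gene names and match unordered pairs, keeping each program's orientation, breakpoints and reads. In old and new cases alike, I'll first require two programs to agree within a sample. Frequency is then the number of earlier patients meeting that requirement divided by 310. Pairs above 10% go, provided our commonest driver sits well below that. Where just one program reports a pair frequently, I'll discount its vote and review the others' evidence.

Next I'll drop same-strand neighbors under 200 kb apart and require four reads from some caller. Known pathogenic pairs with two votes bypass the filters, and those with one go to manual review.

This way of counting has little validation behind it. Before sending names, I'll check that our confirmed cases survive, leaving each out of the table in turn.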